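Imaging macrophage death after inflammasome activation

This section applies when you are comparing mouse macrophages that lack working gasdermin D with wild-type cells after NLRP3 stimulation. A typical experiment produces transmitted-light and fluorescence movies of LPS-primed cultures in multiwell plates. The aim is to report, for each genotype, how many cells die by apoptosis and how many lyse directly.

1. Choose 5 mM ATP. This matters most, because nigericin can make deficient cells look necrotic despite active apoptotic caspases, probably by osmotic swelling.
2. Verify that choice once with both triggers and cleaved caspase-3 and caspase-8 blots, because experience elsewhere is inconsistent.
3. Prime with LPS (100 ng/mL, three hours). Include NLRP3-deficient cells, because ATP also causes receptor-driven blebs that do not signify death.
4. Load caspase-3/7 substrate and propidium iodide (PI, 0.1 µg/mL) two hours before ATP, because the substrate may enter slowly.
5. Image before ATP, immediately afterwards and every few minutes, continuing past two hours. Shrinkage starts quickly, whereas secondary necrosis comes late.
6. Subtract substrate onset from PI onset for each cell. Pyroptosis activates the substrate too, so positivity alone cannot classify death.
7. Record fragmentation with a lag above the wild-type spread as apoptosis, swelling with coincident signals as lysis, and conflicts as ambiguous. Either feature alone can mislead.
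8. Cross-check population curves normalized to matched detergent-treated wells. Deficient cultures should show a substrate lead of around an hour.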